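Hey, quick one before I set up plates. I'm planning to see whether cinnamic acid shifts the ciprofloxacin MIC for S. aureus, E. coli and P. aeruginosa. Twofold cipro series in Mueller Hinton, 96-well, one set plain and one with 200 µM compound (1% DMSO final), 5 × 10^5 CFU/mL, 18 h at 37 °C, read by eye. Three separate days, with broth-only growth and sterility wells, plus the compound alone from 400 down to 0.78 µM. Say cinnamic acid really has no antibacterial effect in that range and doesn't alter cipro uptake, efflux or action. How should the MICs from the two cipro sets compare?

Let's put the two rows side by side. They share the broth, inoculum, ciprofloxacin series and incubation. We have stipulated that cinnamic acid does nothing to the bacteria or their handling of the drug, so we are left with two incidental differences: one row contains 1% DMSO, and it receives a little acid.

The solvent doesn't cancel, because the plain row lacks it. Could it inhibit growth enough to look like potentiation? It would have to turn a well at half the MIC from visibly turbid to clear after 18 hours. These species generally need several percent DMSO for substantial inhibition, and roughly 10% or more to stop growing. At 1%, we might get slightly slower growth, which an overnight reading by eye will barely register. Even if the 400 µM compound-only well contains 2% because it comes from the same stock, we expect growth. Those wells also check for outright solvent inhibition, although adding 1% DMSO to the plain row is an easy way to match the sets exactly.

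Then we have the acid, which is worth a moment because ciprofloxacin activity depends on pH. We are adding only 0.2 mM, about 30 µg/mL, to broth containing many grams per litre of amino acids and peptides. As a rough estimate, the pH will move by less than a tenth of a unit, whereas a twofold MIC change would take something nearer half a unit or more. That is too small to matter here.

So we should expect the same ciprofloxacin MIC with and without cinnamic acid for each organism, giving a ratio of about 1. An occasional pair may differ by one twofold step through ordinary endpoint variation, but there should be no consistent direction across the three days and no reproducible fourfold shift. We can go ahead and set up the plates.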